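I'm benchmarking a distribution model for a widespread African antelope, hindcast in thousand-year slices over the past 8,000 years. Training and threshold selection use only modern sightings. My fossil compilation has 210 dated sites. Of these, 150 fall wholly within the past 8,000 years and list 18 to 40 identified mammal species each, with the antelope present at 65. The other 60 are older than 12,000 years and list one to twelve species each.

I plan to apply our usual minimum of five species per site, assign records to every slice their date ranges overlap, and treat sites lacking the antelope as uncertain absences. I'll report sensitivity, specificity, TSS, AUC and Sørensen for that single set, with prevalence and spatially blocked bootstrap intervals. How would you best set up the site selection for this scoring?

A minimum species count is meant to stop poorly sampled sites from being read as places where the antelope was absent. Its value can matter a good deal, because raising it changes both prevalence and the reliability of the absences. In your compilation, though, every site with a short list is older than 12,000 years and has no hindcast slice to be scored against. The remaining 150 all list at least 18 species. Any minimum from one to 18 therefore selects exactly the same sites, and comparing cutoffs in that range would just reproduce your scores.

Would a cutoff above 18 help? Even a rich assemblage can miss a species through preservation or hunters' preferences, and such misses would make correct predictions look like false positives. But a stricter cutoff would discard well-sampled sites without reliably removing those biases. You already treat the absences as uncertain, and reporting sensitivity separately gives readers a measure that does not depend on them. With 65 presences and 85 absences, a site prevalence of about 43%, neither class is scarce.

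Assigning a record to every overlapping slice gives loosely dated sites more entries, and may place the antelope in a millennium when it was not there. That limits how finely you can interpret timing. Still, all 150 date ranges lie wholly inside your window, so eligibility is unambiguous, and resampling spatial blocks keeps each site's entries together, so repeats will not pass as independent evidence. The fossils also play no part in training or threshold selection, which keeps the test independent of the fit.

I see no reason to change the selection, and the part concerning the cutoff is a matter of arithmetic. Exclude the 60 older sites on age, apply your usual minimum, and score the single set of 150 as planned. In the methods, say that the five-species rule removed no sites within the modeled period.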